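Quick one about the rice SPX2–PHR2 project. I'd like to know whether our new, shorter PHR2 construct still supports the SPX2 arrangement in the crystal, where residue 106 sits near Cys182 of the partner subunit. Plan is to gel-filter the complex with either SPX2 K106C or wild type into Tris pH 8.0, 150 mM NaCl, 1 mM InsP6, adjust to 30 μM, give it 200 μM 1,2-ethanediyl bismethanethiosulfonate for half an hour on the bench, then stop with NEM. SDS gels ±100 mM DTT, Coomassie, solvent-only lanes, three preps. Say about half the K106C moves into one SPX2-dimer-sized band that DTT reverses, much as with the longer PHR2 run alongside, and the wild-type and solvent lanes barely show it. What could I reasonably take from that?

My first worry is that the reagent could join cysteines on separate complexes as they collide. Wild type helps, but it lacks the extra exposed thiol, so I need to compare rates. At roughly 10⁴–10⁵ M⁻¹s⁻¹, 200 μM reagent modifies accessible thiols within about a second. A remaining free thiol then chooses between around 400 μM of small, mobile reactive ends and, at most, tens of micromolar on bulky proteins. I'd expect collisions to give a few percent of dimer, well short of half. A neighbouring cysteine held within the complex can have a millimolar effective concentration and beat that capping reaction. One clean band with little wild-type product fits this picture.

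Could the reagent run out and leave free thiols to react slowly? Even several exposed cysteines per complex amount to only roughly 100–150 μM. Hydrolysis at pH 8 takes minutes or longer, so labelling finishes first, and NEM blocks leftover thiols before denaturation. Capping of both partners also limits yield, so I wouldn't read half conversion as half the complexes having that arrangement.

I'd take this as good evidence that the shorter PHR2 still supports an SPX2 dimer with residue 106 close to a partner cysteine, as the crystal predicts and much as with the longer construct. DTT reversal and the solvent lanes show that the link is thiol-based and reagent-dependent. It supports that local contact without establishing the whole structure, and K106C/C182S would confirm Cys182 as the partner if you want to assign it explicitly.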